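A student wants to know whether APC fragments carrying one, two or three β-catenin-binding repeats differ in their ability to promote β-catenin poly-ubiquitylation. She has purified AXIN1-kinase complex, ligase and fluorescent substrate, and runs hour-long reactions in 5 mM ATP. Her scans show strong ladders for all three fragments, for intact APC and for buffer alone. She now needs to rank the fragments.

Most people would simply quantify those ladders. But if AXIN1-bound kinases alone convert a fraction b, APC can stimulate at most 1/b-fold. At b = 0.5, every fragment is squeezed between onefold and twofold.

It follows that b must fall. Partial GSK3 inhibition lowers b proportionally more than APC-assisted conversion, so add about 5 µM CHIR-99021 to every reaction, including buffer alone, and stop at 30 minutes. Expect a roughly sixfold window in which to rank the fragments. This dose is provisional, so titrate it first with and without intact APC.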